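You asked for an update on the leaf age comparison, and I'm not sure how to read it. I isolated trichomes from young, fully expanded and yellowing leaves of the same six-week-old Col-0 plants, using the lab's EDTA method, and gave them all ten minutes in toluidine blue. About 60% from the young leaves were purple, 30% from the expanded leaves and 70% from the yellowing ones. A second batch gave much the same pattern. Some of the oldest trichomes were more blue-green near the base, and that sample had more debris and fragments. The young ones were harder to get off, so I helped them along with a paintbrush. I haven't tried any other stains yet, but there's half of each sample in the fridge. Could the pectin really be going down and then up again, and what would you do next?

It could, but I think you're mostly seeing how easily the dye gets in. Gently released Arabidopsis trichomes should get about an hour in toluidine blue, whereas vortexed ones stain in five minutes, probably because damage lets dye in. Young trichomes have an immature cuticle and were brushed, expanded ones are well sealed, and old ones are worn or broken, so ten minutes likely undercounts the expanded sample most. Changes in pectin methylesterification are the next possibility. The blue-green bases suggest lignin-like phenolics.

I'd start with the fridge samples:

1. Rescore intact and damaged cells separately, using your existing images if possible. If the dip disappears among intact cells, damage explains it.
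2. Stain each age for 10, 30, 60 and 120 minutes, including some deliberately cut cells. If the expanded sample catches up or turns purple at the cuts, access is the limit. From then on, use a time at which all three ages have levelled off. The ten-minute point also checks for storage effects.
3. If differences persist in cut cells after long staining, try 0.02% ruthenium red with and without 30 minutes in 0.1 M sodium carbonate, rinsing before staining. This removes methyl esters, so convergence points to esterification.
4. Look at unstained old trichomes under UV, where brighter bases would support phenolics.

In the next prep, keep EDTA times and agitation equal and brush half of the expanded leaves to test the paintbrush directly. If the pattern survives all that, use LM19 and LM20 on sections, or measure uronic acids in isolated trichomes, before concluding that the pectin changes.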